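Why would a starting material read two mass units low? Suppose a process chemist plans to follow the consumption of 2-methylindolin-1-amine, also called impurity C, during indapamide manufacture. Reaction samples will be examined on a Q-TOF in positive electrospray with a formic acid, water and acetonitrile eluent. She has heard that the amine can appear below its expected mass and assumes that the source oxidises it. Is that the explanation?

The amine can indeed give mainly m/z 147.0917 with only a small [M+H]⁺ at 149.1073, but the reason is unknown. Source oxidation is one possibility, and a standard that oxidised before injection is another. She should extract both masses and assign reaction peaks by retention time, as the protonated aminoindole also gives 147.0917. A fresh standard decides which to monitor. If both ions track its main UV peak, she keeps the one with better reproducible signal-to-noise in spiked reaction mixture. If only 147.0917 appears, she uses it after verifying the standard by NMR. If it is absent or elutes elsewhere, she follows 149.1073.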